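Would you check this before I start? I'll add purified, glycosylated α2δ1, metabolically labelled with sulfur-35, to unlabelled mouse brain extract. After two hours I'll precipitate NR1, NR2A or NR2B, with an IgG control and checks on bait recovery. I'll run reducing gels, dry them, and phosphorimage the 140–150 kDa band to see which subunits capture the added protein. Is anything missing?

Your baits may select differently modified forms, and that causes trouble when a detection reagent reaches some forms better than others. HIV-1 capsids in nuclei, for example, look depleted because a host protein shields them from antibodies. On α2δ1 blots, an internal antibody can see the NR2A pool and miss the others, perhaps because their sugars differ, hence the need there for α2 N-terminal and δ1 probes.

That error requires something to recognise α2δ1, and your readout has no such step. Radioactive decay registers whether or not an epitope is covered. Go ahead as written, and score each subunit's band against the IgG control.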